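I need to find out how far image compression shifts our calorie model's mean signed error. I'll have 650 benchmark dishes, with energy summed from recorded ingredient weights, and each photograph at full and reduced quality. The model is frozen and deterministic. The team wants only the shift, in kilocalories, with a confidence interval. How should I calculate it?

Run-to-run noise is the obvious concern, but a deterministic model has none. More interesting is the yardstick, which is compiled from individual entries and carries any blunder among them. One hugely overstated ingredient would drag the apparent bias downward and inflate the scatter.

To mislead me, however, the reference has to survive into the quantity that I report. For each dish I want compressed prediction minus reference, less full-quality prediction minus that same reference. It cancels exactly. Both biases could be wrong while their difference, and its uncertainty, remain untouched.

I'll use all 650 dishes as published, subtract the paired predictions, and report the mean difference ± 1.96 standard errors.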